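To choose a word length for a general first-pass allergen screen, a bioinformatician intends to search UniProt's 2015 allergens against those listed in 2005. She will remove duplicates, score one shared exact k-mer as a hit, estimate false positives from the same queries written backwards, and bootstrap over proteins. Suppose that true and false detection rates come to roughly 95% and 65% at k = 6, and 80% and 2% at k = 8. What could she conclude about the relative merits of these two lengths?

Exact-word matching detects related proteins because they retain short identical stretches, but unrelated proteins also share words by chance. There are 64 million possible hexapeptides, so a query of a few hundred residues searched against a few hundred thousand will often find one. Adding two residues makes chance matches roughly a few hundred times rarer, while most close homologues still share a word.

Reversed queries estimate this chance rate while preserving length and composition. Might real non-allergens behave differently? They could match somewhat more often through conserved motifs or homology, so 2% may be optimistic. However, any octapeptide hit is also a hexapeptide hit, and erasing the advantage would require something like half of ordinary proteins to share an octapeptide with this small allergen set, which is implausible.

She can conclude that k = 8 is the much better general screen. It gives up 15 percentage points of sensitivity to cut false detections by 63 points, whereas k = 6 flags about two-thirds of decoys and so filters out very little.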